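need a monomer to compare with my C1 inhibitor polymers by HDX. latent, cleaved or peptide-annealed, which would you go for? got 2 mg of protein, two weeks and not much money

I'd go for cleaved. It's cheap, takes a day or two, and gives you a stable monomer with the fully inserted sheet A expected in the polymer. Making latent protein by heating tends to lose much of it to polymer, while peptide annealing means buying peptide and risking partial occupancy, which muddies HDX.

Spend about 50 µg on a pilot with a protease that cuts the loop without being trapped much, such as neutrophil elastase. Avoid C1s, which mainly gives covalent complex. Try enzyme to inhibitor molar ratios of 1:200, 1:50 and 1:10 at 37 °C, sampling from 15 minutes to four hours. The N-terminal region also gets clipped, so a band shift alone doesn't prove loop cleavage. Look for the roughly 4 kDa C-terminal fragment by mass spectrometry or on a Tricine gel, and check that the product stays monomeric after heating that polymerises native protein.

Digest about 0.7 mg under the mildest condition that goes to completion, stop with 1 mM fresh PMSF, and remove the enzyme by anion exchange or gel filtration. Even half of that covers five time points in triplicate at 50 pmol per injection, plus mapping. Keep 0.3 mg as a native control, because it shows which differences come simply from loop insertion, and leave the rest for polymer and repeats.

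Build the peptide map on native protein in week one, with TCEP in the quench, and expect little coverage of the heavily glycosylated N-terminus if it's plasma material. In week two, label all three states side by side in the same buffer. Interpret peptides near the cut cautiously, since new termini alter exchange themselves. If the fragment mass puts the cut a few residues before P1, the shorter inserted strand might also affect exchange around the base of sheet A, so check any differences there against protein cut at or nearer P1 before calling them polymer-specific.

Latent is better if you need an intact chain and your preparation already contains some, so check any monomer left after polymerisation for an inactive, heat-stable species. That is also your fallback if the digest is messy. I'd only pay for peptide if you're specifically testing a loop-sheet polymer model.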